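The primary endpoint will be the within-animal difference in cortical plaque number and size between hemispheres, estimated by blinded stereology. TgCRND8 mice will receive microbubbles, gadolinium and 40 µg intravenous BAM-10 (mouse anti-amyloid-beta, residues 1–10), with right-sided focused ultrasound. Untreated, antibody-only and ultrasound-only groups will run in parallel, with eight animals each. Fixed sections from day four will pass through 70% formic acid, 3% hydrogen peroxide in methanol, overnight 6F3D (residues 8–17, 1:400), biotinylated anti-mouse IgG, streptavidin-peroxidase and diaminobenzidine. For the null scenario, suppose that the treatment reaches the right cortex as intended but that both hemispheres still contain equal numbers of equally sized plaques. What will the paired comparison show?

Diaminobenzidine deposits wherever peroxidase is recruited, which here means wherever the secondary antibody finds mouse IgG. That includes 6F3D, but potentially also injected BAM-10 and endogenous IgG admitted by ultrasound. Since both extra sources favour the right cortex, the question is whether they can alter plaque counts or outlines when the plaques themselves are unchanged.

Masking is the first possibility, because the two epitopes share residues 8–10 and bound BAM-10 could obstruct 6F3D. To mimic clearance, it would have to hide enough epitope to make plaques disappear or visibly shrink. Only a small fraction of a 40 µg intravenous dose reaches the cortex, against a large store of aggregated peptide. Sectioning exposes plaque interiors, while 70% formic acid disrupts antibody binding and uncovers further epitopes before an overnight incubation with excess 6F3D. Moreover, any BAM-10 that survived intact would itself be recognised by the anti-mouse secondary. Substantial loss of signal is therefore unlikely.

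The opposite possibility is added signal. Residual BAM-10 would mostly mark plaques that 6F3D already stains, and darkening a plaque changes its count not at all and its outline very little. Leaked endogenous IgG could produce a diffuse right-sided haze, but after four days of clearance and acid treatment it is unlikely to obscure or resemble dense plaques scored by morphology. The ultrasound-only group tests this, and adjacent sections without 6F3D would reveal any contribution from either source. Endogenous peroxidase from small bleeds is largely quenched by the peroxide step.

Under the stated null, the paired comparison should show right-minus-left differences centred near zero for both plaque number and size, with ordinary sampling scatter. The staining should not manufacture apparent clearance, so a consistent right-sided reduction beyond that in the control groups would reasonably indicate a real treatment effect.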